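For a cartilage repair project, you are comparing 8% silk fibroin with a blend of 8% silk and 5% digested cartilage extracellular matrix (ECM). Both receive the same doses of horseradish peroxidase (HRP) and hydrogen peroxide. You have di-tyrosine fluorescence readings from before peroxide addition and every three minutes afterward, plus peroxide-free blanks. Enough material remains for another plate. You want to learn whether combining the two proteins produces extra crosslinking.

**1. Which wells must the next plate include, and why?**

Alongside silk and the blend, it needs 5% ECM alone with both reagents. Reacting ECM can lose background fluorescence for about ten minutes, especially at higher peroxide doses. Initial readings and peroxide-free blanks miss this, and silk can mask it. Evidence across tissues is lacking, so these wells also test whether your cartilage dips at all.

**2. Where should each curve be zeroed?**

Zero silk and the blend at the start, giving S(t) and B(t). For ECM, find tmin, when its averaged trace is lowest, and use E(t) = F(t) − F(tmin) from there on. Record the loss, D = F(0) − F(tmin), separately.

**3. Would a blend above S(t) + E(t) prove extra crosslinking?**

No. That is the right comparison, but an excess could reflect either silk–ECM bonds or silk lessening the background loss. For the same reason, subtracting ECM from the blend need not isolate silk. Treat any conclusion that changes when you add D to the blend's plateau as unresolved.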